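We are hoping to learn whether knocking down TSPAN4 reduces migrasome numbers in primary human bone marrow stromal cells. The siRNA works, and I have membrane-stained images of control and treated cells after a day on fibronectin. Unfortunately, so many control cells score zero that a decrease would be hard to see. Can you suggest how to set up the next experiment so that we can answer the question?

It is tempting to culture longer on fibronectin, but migrasomes detach and counts can fall. Raise your baseline by plating both groups on poly-L-lysine at 5 µg/cm² and fixing at 24 hours. These cells need not crawl to make migrasomes, since edge retraction also produces them, and this coating probably secures their fibres better. Because the advantage is not firmly established, first confirm it against fibronectin using control cells. Then compare whole-perimeter counts between groups, remembering that your answer may mainly describe stationary cells.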